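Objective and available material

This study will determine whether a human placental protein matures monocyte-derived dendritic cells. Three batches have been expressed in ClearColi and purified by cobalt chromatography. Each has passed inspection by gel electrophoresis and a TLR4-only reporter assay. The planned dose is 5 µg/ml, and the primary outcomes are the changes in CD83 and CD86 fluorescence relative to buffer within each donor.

The only immune test these bacterial batches have passed is specific to TLR4. It cannot exclude other stimulants, such as lipoproteins, that could raise both outcomes. Every batch will therefore receive polymyxin B treatment, using 200 µl of washed resin per milligram of protein at 1 mg/ml, mixed for 8 hours at room temperature. Since these conditions are not broadly validated, a pilot will assess stability and recovery.

Batch acceptance will rely on THP-1 NF-κB reporters expressing additional TLR4, MD2 and CD14. Lines lacking these additions will not be substituted, because they can underreport the contaminants despite a strong lipopeptide response. Treated and untreated samples will be requantified, titrated in parallel and read in viable cells at 24 hours. Controls will comprise buffer, ultrapure LPS and synthetic lipopeptide.

A batch will qualify if it is indistinguishable from buffer at 5 µg/ml. Failures will receive fresh resin or be replaced by mammalian-expressed protein. As removal may be incomplete, maturation will be attributed to the protein only if it exceeds that from identically processed empty-vector material.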